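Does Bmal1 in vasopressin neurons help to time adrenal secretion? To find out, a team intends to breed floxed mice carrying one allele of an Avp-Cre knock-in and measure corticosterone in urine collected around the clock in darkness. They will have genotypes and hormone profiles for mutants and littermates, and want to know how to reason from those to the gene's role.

A hormone profile tests a gene only if Cre removes its protein, so an unchanged profile could mean either dispensability or failed deletion. In male Bmal1-floxed mice, one Crh-IRES-Cre copy leaves BMAL1 in paraventricular CRH neurons, while two remove it and blunt corticosterone rhythms in darkness. Results differ between labs, and this isn't established for Avp-Cre. Therefore, co-stain vasopressin and BMAL1 in your zero-, one- and two-copy floxed mice at one circadian time. Keep one copy if it suffices. If only two delete, use two, with homozygous Cre-only controls for knock-in effects. If those are abnormal, or neither dose deletes, change strategy.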